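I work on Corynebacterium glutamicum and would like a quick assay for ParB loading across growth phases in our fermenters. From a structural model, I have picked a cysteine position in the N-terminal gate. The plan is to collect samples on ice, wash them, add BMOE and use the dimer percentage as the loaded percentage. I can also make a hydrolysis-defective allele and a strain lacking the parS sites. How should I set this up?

A dimer band appears when the two gate cysteines are close enough to be bridged at the time of treatment. It records gate closure in your harvested cells, whether or not the clamp is on DNA.

In chilled Bacillus subtilis, closure and loading come apart. Normal ParB gives barely any gate dimer while forming bright foci at parS. Hydrolysis mutants give strong dimers even without the strong parS sites, although they localize less well. How the signal behaves in Corynebacterium isn't established, so the most valuable experiment is a pilot with your parS deletion.

1. Put the same hydrolysis-proficient gate allele into strains with and without parS. Do not switch to the defective allele just to get a darker band.
2. Make a separate positive control strain with a cysteine at the C-terminal dimer interface, corresponding to E279C in B. subtilis.
3. Start from the B. subtilis conditions, which may need checking in your cells. Treat chilled, washed cells carrying HaloTag fusions with 0.5 mM BMOE for 15 minutes on ice, then quench, label and run SDS-PAGE. Divide dimer by total ParB signal.
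4. If the positive control fails, fix the chemistry before drawing conclusions about the gate.
5. If the strains with and without parS separate clearly, test whether the dimer fraction follows ChIP across your growth phases. Separation alone is not enough.
6. If the control works and both gate signals are faint or similarly strong, use ChIP-qPCR at parS, flanking DNA and a distant locus, ideally with antiserum against untagged ParB. Cross-check by imaging foci.
7. Those methods report local enrichment, so compare ChIP-seq widths before comparing totals. If widths differ, you could first try summing background-subtracted signal over each whole enriched region as a relative measure.

Adopt the gel as a relative loading assay only if it both depends on parS and tracks ChIP. Otherwise, run the fermenter series with ChIP and imaging.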